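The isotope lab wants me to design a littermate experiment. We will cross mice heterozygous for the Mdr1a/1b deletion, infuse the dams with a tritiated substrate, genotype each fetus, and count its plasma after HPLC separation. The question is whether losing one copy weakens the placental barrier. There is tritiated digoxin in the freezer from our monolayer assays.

Sharing a mother cuts noise, but it cannot rescue a tracer that avoids the transporter. Digoxin is slender and diffuses poorly through lipid, so it probably crosses between the two syncytial layers by gap junctions, missing the P-gp sandwiched there. Heterozygotes would look almost normal.

I'll order labelled paclitaxel for its bulk and lipophilicity. At plateau, I'll multiply counts per volume by unbound fractions, obtained by dialysing maternal plasma and each genotype's pooled plasma, then divide fetal by maternal values. Since the explanation is tentative, null littermates must show a clear rise before I interpret heterozygotes.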